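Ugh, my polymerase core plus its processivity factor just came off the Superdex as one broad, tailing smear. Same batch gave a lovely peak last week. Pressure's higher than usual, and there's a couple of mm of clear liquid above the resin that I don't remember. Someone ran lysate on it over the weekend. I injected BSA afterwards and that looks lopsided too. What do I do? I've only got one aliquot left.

Keep that last aliquot frozen, because the column is the problem. The gap and lopsided BSA point to a compressed bed, probably from lysate clogging the top filter and resin.

Clean it at low flow, within the pressure limit and reversed if the manual allows. Run water, one column volume of 0.5 M NaOH, water again, then at least two volumes of buffer, until the pH is back to normal. Replace the top filter if the pressure stays high. Then lower the adapter onto the bed without trapping air, since that gap will smear peaks however clean the resin is.

Test it with a small injection of 1 to 2% acetone, comparing plate count and symmetry with the manual's specifications, and rerun BSA. You want normal pressure and a symmetrical monomer peak separated from the dimer. If it still tails, repack or replace it, and borrow a column for this run. Only then thaw your aliquot, and spin it cold for ten minutes at top speed before loading.

If you still have today's fractions, keep them on ice and run a gel. The complex may well be intact, so you could concentrate those containing both subunits and rerun them, though lysate nucleases could make them unsuitable for DNA assays.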